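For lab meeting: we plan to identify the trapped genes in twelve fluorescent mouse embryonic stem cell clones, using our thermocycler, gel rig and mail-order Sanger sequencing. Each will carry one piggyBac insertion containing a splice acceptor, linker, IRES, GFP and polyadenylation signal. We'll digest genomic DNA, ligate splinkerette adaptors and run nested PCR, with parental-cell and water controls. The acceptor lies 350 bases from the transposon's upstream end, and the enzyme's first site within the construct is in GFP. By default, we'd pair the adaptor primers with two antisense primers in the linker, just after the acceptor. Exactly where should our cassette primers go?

Your primers need to sit on the same restriction fragment as a genomic junction, point towards it, and be close enough for a Sanger read to cross it. Because the first cut within the construct is in GFP, the upstream flank, transposon end, acceptor and linker all stay together. Antisense linker primers therefore point the right way on the right fragment.

The strongest reason to move them is distance, since a read could run out before reaching useful mouse sequence. You will cross about 350 bases of transposon, plus the acceptor and a little linker. An ordinary read gives 700 to 900 good bases, leaving a few hundred for the flank, which is usually ample for mapping. A nearby genomic restriction site or a repetitive flank could frustrate an individual clone, but would do so with primers at the transposon end too.

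Splicing could remove the linker from some transcripts, for example through a cryptic splice site, but your template is genomic DNA, so the primer sites remain. Gene-trap acceptors are often derived from mouse genes, which could make primers within them amplify the endogenous locus. Yours lie in the linker, and nesting and the parental control cover unexpected priming. With one insertion per clone, you also have no competing insertion junctions to mix the trace.

None of these poses enough risk to change your design. Put both antisense primers in the linker just after the acceptor, as planned, with the first-round primer nearer the IRES and the nested primer nearer the acceptor. Sequence with the nested primer, follow the read through the transposon end to the TTAA junction, and map the sequence beyond it to find the gene transcribed in the same direction as your cassette.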